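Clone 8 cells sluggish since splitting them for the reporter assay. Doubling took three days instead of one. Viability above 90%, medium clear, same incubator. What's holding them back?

My best bet is that you split them too thinly. Clone 8 cells depend on factors they secrete, so sparse cultures stay alive but barely grow. Replate at about 1 to 2 million cells per ml with a third filtered medium from a healthy culture, and keep splits to about 1:5.

If the split also meant new medium, suspect the supplements. The usual recipe is M3 with 2% serum, 2.5% fly extract and 5 µg/ml insulin, and weak extract or old insulin slows them without killing them. If you've already transfected them, that alone can cause a lag.

To tell these apart, plate untransfected cells dense and sparse, in current and freshly supplemented medium, and count after 48 hours. If none recover, test for mycoplasma and thaw an earlier passage.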